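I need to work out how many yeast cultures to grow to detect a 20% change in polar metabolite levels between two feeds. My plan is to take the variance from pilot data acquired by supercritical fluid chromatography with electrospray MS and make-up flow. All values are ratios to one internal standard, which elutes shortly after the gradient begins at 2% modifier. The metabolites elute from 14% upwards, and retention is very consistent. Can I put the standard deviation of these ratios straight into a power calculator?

First find out how much of that variance belongs to the internal standard. It elutes in CO2-rich fluid, where spray pulsing can make areas erratic despite make-up flow and consistent retention. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²). Required sample size scales with variance, so doubling the overall scatter means growing about four times as many cultures.

Raise the start to about 10%, a few points under the 14% your first metabolite needs after allowing for gradient delay. The benefit is not well established across instruments, so inject a spiked, pooled extract about six times with each start. Compare RSDs for the standard alone, the metabolites alone and the ratios. Verify that the first metabolites stay resolved. If the standard no longer clears the solvent front, or normalising adds scatter, use a standard that elutes among them.

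Then rerun the pilot extracts under the conditions you have verified, and put that between-culture standard deviation into the calculator. Otherwise you may be growing extra cultures to average out an unsteady spray.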